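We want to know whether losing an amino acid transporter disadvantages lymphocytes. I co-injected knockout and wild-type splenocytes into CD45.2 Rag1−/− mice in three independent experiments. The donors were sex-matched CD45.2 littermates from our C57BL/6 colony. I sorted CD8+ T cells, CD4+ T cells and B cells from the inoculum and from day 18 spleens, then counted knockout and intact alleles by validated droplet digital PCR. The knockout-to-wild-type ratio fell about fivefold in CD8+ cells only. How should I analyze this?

A deficit confined to CD8+ cells needs special care when the mutant is CD45.2 and its competitor comes from a CD45.1 strain. In CD45.2 Rag1−/− hosts, that pairing can put the CD45.1 CD8+ cells severalfold ahead with no mutation involved. Your donors, however, are littermates with the same CD45 allele, and you identify them by the transporter locus itself. There is no congenic difference between them, so you can make the ordinary comparison with input.

1. Check the purity of each sorted fraction, and confirm that the rarer allele lies within your assay's validated range.
2. Divide the concentration of knockout alleles by that of intact alleles in each sample. With homozygous donors, this gives the ratio of cells. The hosts supply no mature T or B cells, although other host cells would add intact alleles to an impure sort.
3. For each recipient and lineage, calculate L = log2[(knockout/wild type at harvest)/(knockout/wild type at input)]. Use that lineage's own input, because the donor spleens may differ in composition.
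4. Average L within each experiment, then report the mean of those averages and its confidence interval. Compare it with zero. A fivefold fall corresponds to about −2.3.
5. Multiply each spleen's total count for a lineage by the fraction belonging to each genotype to obtain absolute recoveries.

If the CD8+ interval lies below zero, conclude that losing the transporter reduces the competitive recovery of CD8+ cells from the spleen under these conditions. If the CD4+ and B cell intervals include zero, report no detectable effect for them. To learn why fewer knockout cells were recovered, measure division and death next, since the ratio alone cannot distinguish the two.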